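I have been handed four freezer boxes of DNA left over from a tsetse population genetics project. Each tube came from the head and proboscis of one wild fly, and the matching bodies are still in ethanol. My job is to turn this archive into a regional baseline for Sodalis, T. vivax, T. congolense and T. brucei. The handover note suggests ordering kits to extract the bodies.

I should screen the existing tubes first. Heads sound wrong for T. brucei, but they include foregut and salivary ducts, and test positive far more often than dissection suggests. They yield the other three organisms too. Bodies would mislead me, since trypanosome DNA from meals reportedly lingers for up to eight days in abdomens, versus 24 hours in heads. I will run ITS1 and Sodalis haemolysin PCRs, accepting that I miss midgut-only infections. Those timings rest on little evidence, so I will also compare a few matching abdomens.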